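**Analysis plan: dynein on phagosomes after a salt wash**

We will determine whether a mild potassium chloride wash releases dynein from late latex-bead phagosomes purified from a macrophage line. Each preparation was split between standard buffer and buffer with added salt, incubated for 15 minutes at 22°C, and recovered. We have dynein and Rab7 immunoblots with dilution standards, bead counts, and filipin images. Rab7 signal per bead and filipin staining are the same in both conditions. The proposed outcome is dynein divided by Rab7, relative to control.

A Rab7 denominator misleads when the treatment removes Rab7 itself. Brief cholesterol extraction, for instance, can take away about half the Rab7 and flotillin while leaving dynein bound but less clustered. The ratio then falsely doubles, and transport may fail without motor loss. That behavior is not consistent across laboratories, so retention should be checked for the treatment at hand.

Our records already supply that check. Rab7 per bead is unchanged by the wash, as is cholesterol staining. Rab7 therefore tracks phagosome number, and we will use the proposed ratio.

1. We will subtract local background and use exposures that the dilution standards place within the linear range.
2. We will divide dynein by Rab7 in each lane.
3. We will divide each salt-washed ratio by the control ratio from the same preparation.
4. We will report the geometric mean and its 95% confidence interval, treating independent preparations as replicates.

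The result directly estimates the fraction of dynein retained. An interval lying wholly below 1 will be read as dynein release.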